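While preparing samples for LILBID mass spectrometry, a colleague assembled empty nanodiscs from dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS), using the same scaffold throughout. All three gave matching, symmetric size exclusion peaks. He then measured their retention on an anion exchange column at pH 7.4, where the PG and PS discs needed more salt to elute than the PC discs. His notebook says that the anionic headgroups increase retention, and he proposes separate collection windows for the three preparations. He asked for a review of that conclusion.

His reading is sound. The similar claim that would deserve an objection concerns how many lipids remain on a scaffold monomer after the laser has broken a disc apart. In that measurement, negative charge and hydrogen bonding bring no increase, and these three dioleoyl lipids come out nearly level. A possible reason is that the scaffold grips the bilayer by its tails.

Here, the retention was measured on an anion exchange column. The discs were whole and in water, with both faces presenting headgroups to a positively charged resin. PG and PS each carry a net negative charge at this pH, whereas PC has none. With the scaffold, chains and disc size matched, headgroup charge is the straightforward explanation for the later elution.

He should carry on as proposed. He can run the same salt gradient for each preparation, follow the scaffold absorbance at 280 nm, and set each collection window around its own peak. The pooled fractions should then be exchanged into 50 mM ammonium acetate near pH 7 to remove the elution salt before mass spectrometry.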